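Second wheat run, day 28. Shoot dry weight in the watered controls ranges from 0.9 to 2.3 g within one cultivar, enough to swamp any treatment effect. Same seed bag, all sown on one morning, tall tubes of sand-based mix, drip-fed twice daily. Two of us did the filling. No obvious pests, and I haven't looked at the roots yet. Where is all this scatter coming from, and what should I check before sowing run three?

My first suspect is uneven packing, given two people filling. Small differences in tamping or mix moisture change root penetration, drainage and nutrient supply. Next come uneven drippers, which matter greatly in sand, especially if they carry the feed. Bench position and differences in seed size or emergence are less likely to explain the whole range.

Before dismantling anything, map shoot weight by position, irrigation line and filler, if known. Run every dripper into a cup for one cycle, looking for outputs more than 10% from the mean. Then compare drained tube weights and fill heights, and open the tubes from your three smallest and three largest plants. Thickened, kinked roots stopping at a layer indicate compaction, dry sand suggests poor delivery, and brown roots in a wet base suggest poor drainage.

For run three, blend one batch at uniform moisture, including any fertiliser, and pack weighed portions to marked 10 cm increments, roughening between layers. Use flushed, pressure-compensating drippers, check the drain holes, and wet every tube to drainage. Sow three similarly sized seeds at 3 cm and thin to one matched seedling. Randomise within blocks, with one person filling each block.

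If nothing stands out, try a dozen tubes for three weeks first, aiming for a coefficient of variation below about 15%. Recording leaf length before treatment also gives you a useful covariate.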